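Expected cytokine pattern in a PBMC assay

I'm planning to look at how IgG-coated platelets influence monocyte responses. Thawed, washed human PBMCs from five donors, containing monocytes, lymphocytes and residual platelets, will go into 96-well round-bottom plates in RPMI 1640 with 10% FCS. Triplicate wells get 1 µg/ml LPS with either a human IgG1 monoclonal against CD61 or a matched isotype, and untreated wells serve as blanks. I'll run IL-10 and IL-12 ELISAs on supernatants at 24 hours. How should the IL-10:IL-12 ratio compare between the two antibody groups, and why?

Both groups get the same cells, LPS and amount of IgG1, so the main difference is how that IgG is displayed. The isotype stays soluble, whereas anti-CD61 coats platelets and presents clustered Fc regions that cross-link monocyte Fcγ receptors. Combined with TLR4 stimulation, that signal raises IL-10 and suppresses IL-12. Ordinary washed PBMCs usually retain plenty of platelets, some already attached to monocytes, and round-bottom wells encourage contact.

The isotype would not cancel binding of anti-CD61 to other cells, so I did consider whether coated lymphocytes could supply the same signal. They would need to display an amount of IgG rivalling that on the platelets. Each platelet carries roughly 80,000 copies of αIIbβ3 on a tiny surface, while lymphocyte β3 is sparse, and some apparent leukocyte staining is simply adherent platelets. Their contribution should be minor.

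A detection floor would not cancel in the ratio either. LPS without IFN-γ priming often induces very little IL-12p70, so a p70 ELISA could leave you dividing by values near the blank. That would compromise the size of the ratio without reversing the biology. The p40 subunit is usually easy to measure, although it is shared with IL-23.

Expect a higher IL-10:IL-12 ratio with anti-CD61 than with the isotype, because IgG-coated platelets push LPS-stimulated monocytes towards a regulatory response through Fcγ receptors. Compare within each donor, use p40 if p70 is too low to quantify, and report both cytokines alongside the ratio.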